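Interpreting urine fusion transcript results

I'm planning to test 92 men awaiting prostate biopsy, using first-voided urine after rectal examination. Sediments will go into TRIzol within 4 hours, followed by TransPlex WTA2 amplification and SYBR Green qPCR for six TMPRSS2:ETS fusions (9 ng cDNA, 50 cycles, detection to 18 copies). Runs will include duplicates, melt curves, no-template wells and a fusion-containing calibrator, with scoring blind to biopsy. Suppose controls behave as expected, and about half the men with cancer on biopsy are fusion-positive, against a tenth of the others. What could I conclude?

You could conclude that urinary TMPRSS2:ETS fusion transcripts are associated with cancer on biopsy in this group, with a sensitivity of about 50% and a specificity of about 90%. A positive result would be useful evidence of cancer, while a negative one would not rule it out.

With library amplification followed by 50 cycles, it is natural to wonder whether stray fusion DNA created the positives. To produce your result, though, it would have to reach the cancer samples about five times as often as the others. Samples collected before biopsy and handled alike give it no way to follow the diagnosis, and scoring is blind. Clean no-template wells also argue against contaminated PCR setup. Sporadic contamination at the earlier amplification step would fall on both groups and tend to narrow the gap, so it would not explain the association.

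The pattern also makes biological sense. Only about half of prostate cancers carry these fusions, so even an excellent assay will leave many men with cancer negative. Some positives among the biopsy-negative men are expected too, because needles miss tumours and some precursor lesions carry fusions.

In practical terms, a positive test multiplies the odds of cancer on biopsy by about five, and a negative test roughly halves them. If about 40 of your 92 men have cancer, you would see around 20 positives among them and five among the other 52. About 80% of positive men would then have cancer on biopsy, as would about 30% of negative men. That difference is well beyond plausible chance, although the estimates are broad, roughly 35–65% for sensitivity and 80–96% for specificity.

The panel would therefore be a promising way to identify higher-risk men among those referred for biopsy, but too insensitive on its own to spare anyone the procedure.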